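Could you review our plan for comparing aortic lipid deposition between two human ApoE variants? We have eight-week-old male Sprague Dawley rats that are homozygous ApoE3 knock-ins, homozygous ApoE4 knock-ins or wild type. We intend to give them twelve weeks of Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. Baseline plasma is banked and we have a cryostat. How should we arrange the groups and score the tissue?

Your diet is a reasonable choice. It becomes dangerous in rats that lack ApoE or carry human ApoE2, where poor lipoprotein clearance probably causes an acute lipid overload that can kill within about two weeks. Your animals have ApoE3, ApoE4 or normal rat ApoE, all of which support clearance, and such rats tolerate this formula for around four months. You can proceed without a milder diet or a separate survival pilot.

1. Randomize the cages of each genotype to Paigen diet or chow, giving six groups. The chow groups let you separate the effect of genotype from the response to feeding.

2. Feed for the planned twelve weeks, with routine daily welfare checks and weekly weights. Experience with these diets varies among laboratories, so use those records to confirm that your lines are doing well.

3. Assay cholesterol and triglycerides in the banked plasma, then again midway and at termination.

4. Collect the hearts and freeze the aortic roots in embedding medium. Paraffin processing would dissolve the lipid you want to measure.

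5. Cut ten sections through the valve, about 180 µm apart, and stain them with Oil Red O.

6. Have someone blind to group calculate 100 × stained plaque area / root area for each section. Average the ten values to obtain one score per rat.

7. Compare each diet group with its own chow group, then test the genotype-by-diet interaction, allowing for shared cages, to learn whether the variants respond differently.

Rats resist plaque, so be prepared for small or absent lesions. Report confidence intervals, because little staining in either line would not establish that the variants behave identically.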